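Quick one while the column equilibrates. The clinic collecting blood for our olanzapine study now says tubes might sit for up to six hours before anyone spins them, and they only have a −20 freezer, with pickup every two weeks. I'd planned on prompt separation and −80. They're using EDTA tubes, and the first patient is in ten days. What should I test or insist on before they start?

This is probably workable, but olanzapine is prone to oxidation, so test the clinic's exact conditions now.

1. Spike fresh EDTA blood at low and high QC levels and equilibrate for about 30 minutes, so cell partitioning doesn't resemble loss. Separate triplicates at 0, 2, 6 and 8 hours, both refrigerated and at room temperature.
2. Freeze plasma QCs at −20 and −80 °C today. Test at baseline and days 7, 14 and 28 to cover a missed pickup, using fresh calibrators and a ±15% limit.
3. Run those plasma QCs with and without ascorbic acid, starting around 0.25% w/v. Only give the clinic this extra step if it helps.
4. Include hemolyzed plasma and three freeze-thaw cycles.
5. Insist on light protection, separation before freezing, two aliquots, and recorded draw, spin and freeze times. Ask them to refrigerate waiting tubes until you have results.
6. Require a manual-defrost freezer with a temperature logger, and transport on dry ice.

You won't have two-week data before the first patient, so book the first pickup within a week of collection. If possible, split some early patient draws between prompt and delayed processing, since spiked blood can behave differently.

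If six hours fails, lend them a small centrifuge. If −20 °C fails even with ascorbate, arrange more frequent pickups or dry ice storage.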